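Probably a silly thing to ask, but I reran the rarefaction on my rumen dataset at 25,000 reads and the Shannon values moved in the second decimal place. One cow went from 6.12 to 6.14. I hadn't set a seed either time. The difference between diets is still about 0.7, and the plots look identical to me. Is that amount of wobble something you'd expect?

Yes, that's normal. Rarefaction draws a random subset of reads each time, so a shift of 0.02 is unsurprising, and it's tiny beside your diet difference of 0.7. Set a seed so the reported numbers are reproducible, and carry on. For steadier values, you can average Shannon over 100 rarefactions, but your conclusion won't change.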